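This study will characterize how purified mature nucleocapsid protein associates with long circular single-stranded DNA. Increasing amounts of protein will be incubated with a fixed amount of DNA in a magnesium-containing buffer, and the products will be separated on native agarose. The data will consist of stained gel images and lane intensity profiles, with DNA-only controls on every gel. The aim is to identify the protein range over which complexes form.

Count bands running ahead of free DNA as complexes, and tabulate smears and well signal separately as aggregation. Mature nucleocapsid compacts dilute circles enough to speed them up, so scoring retardation alone would miss binding and report particle fusion instead.

For every lane, record absolute concentrations and nucleotides per protein, taking µM nucleotide as three times ng/µL DNA. The primary series will use 1 ng/µL DNA, 1 mM magnesium and 100 mM NaCl at pH 7.4, incubated for 30 minutes at 37 °C. It will extend beyond one protein per 8–10 nucleotides, where mobility should peak. Gels will be 25 cm, 1% agarose in 0.5× TBE, stained after 17–18 hours at 3 V/cm.

Identify linear contaminants in the controls, then measure migration and the signal in fast, unchanged, slow and aggregated material. Slow bands suggest coating, and unchanged bands will be interpreted within the series.

Verify assignments by light scattering and by dilution at fixed ratio, which should favour the fast band. Evidence comes mainly from one protein family, so other proteins will need their own titrations.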